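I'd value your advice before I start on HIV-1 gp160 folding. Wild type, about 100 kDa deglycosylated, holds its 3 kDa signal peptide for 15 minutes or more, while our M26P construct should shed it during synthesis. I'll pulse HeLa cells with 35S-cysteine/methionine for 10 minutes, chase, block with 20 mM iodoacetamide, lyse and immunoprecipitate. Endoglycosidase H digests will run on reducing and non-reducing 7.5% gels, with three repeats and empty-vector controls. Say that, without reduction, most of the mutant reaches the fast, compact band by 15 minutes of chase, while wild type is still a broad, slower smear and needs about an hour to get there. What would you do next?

Your two proteins differ in length as well as in folding, so I would first ask whether the mutant runs ahead simply because it has lost its signal peptide. Three kilodaltons in 100 should give a small, discrete shift on a 7.5% gel, which your reducing lanes will show directly. To explain your result, that shift would have to account for the whole distance between smear and compact band, and for the difference in breadth. It cannot plausibly do that. A mixture of cleaved and uncleaved chains gives a close doublet, whereas a broad smear that collapses on reduction indicates different disulfide arrangements.

Detection might not cancel perfectly either. Wild type loses some labelled methionine and cysteine with its signal peptide, but only roughly a tenth to a sixth of its label, which is too little to explain the delay. An antibody favouring folded protein could hide the mutant's intermediates, but your recovery of the wild-type smear argues against that. Steady recovery across the chase in the reducing lanes, without much material stuck atop the non-reducing gel, would also exclude selective loss of slow folders.

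I would accept the reading that M26P reaches a compact, disulfide-bonded state sooner. Confirm its early cleavage in the reducing lanes, and quantify the compact fraction within each lane, with extra points between zero and 15 minutes. The next experiment is to ask whether that early product is correctly folded, since compactness alone does not establish this. Split the same chase lysates between a conformation-independent antibody and CD4-IgG or a conformation-dependent antibody, then follow Endo H resistance and gp120 appearance over several hours. Earlier CD4 binding with normal export would support faster productive folding, while poor binding or retention would suggest premature compaction.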